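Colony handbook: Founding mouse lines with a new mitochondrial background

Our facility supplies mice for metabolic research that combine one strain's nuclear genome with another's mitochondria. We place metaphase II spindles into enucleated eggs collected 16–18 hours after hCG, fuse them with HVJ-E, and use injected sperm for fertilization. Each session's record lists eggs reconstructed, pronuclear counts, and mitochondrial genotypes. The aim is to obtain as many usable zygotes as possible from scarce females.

1. Inject sperm while the recipient is still intact, avoiding its spindle. Reconstruction can activate eggs even with HVJ-E, so transferring and resting first lets some resume meiosis unfertilized.
2. Place injected eggs straight into 2.5 µM cytochalasin B for 5–10 minutes. Keep batches small, because delayed exchange is untested.
3. Withdraw the recipient spindle with a pipette of 15 µm inner diameter, and collect the donor spindle with a 12 µm one, which carries fewer mitochondria.
4. Trim the karyoplast's spare cytoplasm in 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium (5:3:2) to reduce carryover further.
5. Immediately dip half the karyoplast in HVJ-E for 40–60 seconds. Hold it against the egg, beneath the zona, for 3–5 minutes to encourage prompt fusion.
6. Rinse well before culture, since leftover cytochalasin can block polar body extrusion.
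7. Divide zygotes showing two pronuclei and a second polar body by eggs reconstructed. Aim for the injection-only control rate.

Not every laboratory sees a benefit, so validate this order against transfer first for each strain.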